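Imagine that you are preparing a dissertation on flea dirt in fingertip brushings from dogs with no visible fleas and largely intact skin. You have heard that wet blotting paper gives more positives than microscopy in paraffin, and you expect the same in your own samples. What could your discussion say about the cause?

You can say plainly that paper reads positive more often, mainly with light contamination. Attribute that to the whole procedures, which differ in liquid, area read and what counts as positive. Perhaps a spreading halo is easier to spot than a fragment in oil. Perhaps some halos come from bloody crusts, so more positives need not mean greater accuracy.

To investigate, mark crusts and characteristic dirt particles at ×40, add three drops of sterile water, and dry for ten minutes. See which marks develop halos. Offer both explanations as possibilities, and claim as flea dirt only the halos traced to dirt.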